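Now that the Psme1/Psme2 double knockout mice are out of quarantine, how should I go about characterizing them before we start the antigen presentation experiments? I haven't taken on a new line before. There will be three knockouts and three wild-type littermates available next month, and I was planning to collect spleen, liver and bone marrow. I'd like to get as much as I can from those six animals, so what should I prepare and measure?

I would use these six to confirm that PA28 is absent, the proteasome is otherwise intact and the immune compartments are normal. Expect healthy mice with subtle differences, since the defects are largely epitope specific. Three per group will reveal only large effects, so match age and sex and process the genotypes in pairs.

Beforehand, confirm the strain background and MHC haplotype, and test your antibodies and flow panel on spare wild-type tissue. Have GM-CSF, interferon gamma, Suc-LLVY-AMC and epoxomicin ready. On the day, record body and spleen weights and keep tail tissue for repeat genotyping. Take serum, thymus and lymph nodes too, as they cost little extra effort.

Use half of each spleen fresh for flow cytometry, counting CD4 and CD8 T cells, B cells, NK cells and dendritic cells, with CD44, CD62L and surface MHC I (Kb and Db on a C57BL/6 background). Split the remainder between frozen pellets and cryopreserved cells.

Snap-freeze the liver in 50 to 100 mg pieces, fixing one for histology. Blot liver and spleen for PA28α, PA28β, PA28γ, a 20S alpha subunit, β5, β5i and β1i. For activity, lyse without detergent or protease inhibitors in 50 mM Tris pH 7.5, 5 mM MgCl2, 1 mM ATP, 1 mM DTT and 10% glycerol. Assay about 10 µg with 100 µM substrate, with and without 1 µM epoxomicin. Keep salt low and omit SDS, or you may erase any PA28 contribution. Even then, PA28 loss can leave cleavage nearly normal, at least in macrophage gradient fractions, so confirm the knockout by blot and genotype. The effect varies between labs and preparations, so check each tissue against the littermates. A native gel will help show which complexes are missing.

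Flush both femurs and tibias, freeze half the marrow in 90% serum with 10% DMSO, and culture the rest in 20 ng/mL GM-CSF for seven days. Compare MHC I, CD86 and PA28 with and without overnight interferon gamma. If the mice are H-2b, pilot ovalbumin presentation alongside a SIINFEKL peptide titration, which separates processing from surface display. Normal ovalbumin presentation would not cast doubt on the knockout, and the frozen marrow lets you try other antigens without more mice.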